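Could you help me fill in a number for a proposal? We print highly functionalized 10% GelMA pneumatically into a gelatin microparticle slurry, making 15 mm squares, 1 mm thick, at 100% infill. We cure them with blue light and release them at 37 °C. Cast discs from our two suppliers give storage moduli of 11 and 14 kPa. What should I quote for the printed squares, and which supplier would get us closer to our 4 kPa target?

Your squares cure inside gelatin slurry, and that is likely to matter more than the supplier. Trapped particles probably melt away to leave pores, however tightly the toolpath is filled. A small allowance for porosity and dilution would put you near 4 kPa, but both inks will probably fall far short.

Divide each cast value by 15 to 20. Quote roughly 0.5 to 0.9 kPa as an order-of-magnitude estimate, and say that it could be lower. Support for this divisor is limited, so include a check in the proposal.

Make three independent print batches per ink, logging pressure, and cast controls alongside them. After release, test 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Also compare wet mass over freeze-dried mass after a day in culture medium at 37 °C. Doubled swelling would fit severe softening, although it cannot give you the modulus.

Then use your own cast-to-print ratios. If 4 kPa is essential, budget time to change the formulation or fabrication route.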